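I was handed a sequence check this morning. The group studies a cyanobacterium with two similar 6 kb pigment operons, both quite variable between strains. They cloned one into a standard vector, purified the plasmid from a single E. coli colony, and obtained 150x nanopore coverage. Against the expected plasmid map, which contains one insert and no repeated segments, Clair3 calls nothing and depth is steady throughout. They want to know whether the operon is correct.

These reads come from a purified clone, so every operon read represents the same insert. I would hesitate over genomic DNA from the cyanobacterium, where two long, variant-rich copies could swap reads in alignment and conceal SNPs without disturbing depth. But the sister operon is in neither this tube nor this map. Nothing from it can dilute a true difference. I can take the empty call set at face value, so I'll finish my normal check of plasmid length and junctions, then tell them the insert matches.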